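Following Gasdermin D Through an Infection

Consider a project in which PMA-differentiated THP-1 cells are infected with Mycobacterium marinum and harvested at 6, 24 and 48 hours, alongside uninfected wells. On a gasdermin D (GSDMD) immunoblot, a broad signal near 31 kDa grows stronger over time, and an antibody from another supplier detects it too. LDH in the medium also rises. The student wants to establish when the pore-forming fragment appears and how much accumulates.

The breadth of the signal deserves attention, because it may conceal two bands. Mycobacterial infection of THP-1 cells can yield a 30–32 kDa doublet in which only the upper member matches the canonical pore-forming fragment. A second antibody may bind both and so cannot settle the matter. Their combined intensity exceeds the correct value by a factor of 1 + lower/upper, and a rise in the lower band alone could pass for activation. The doublet is not widely documented, so look for it directly.

1. Generate the canonical fragment in a spare well of differentiated THP-1 cells. Prime for four hours with 100 ng/mL LPS, then add 20 µM nigericin for 30 minutes.
2. Include this lysate on every gel, beside the infected and uninfected pair for each harvest. Resolve 20 µg per lane on 12% Bis-Tris, running far enough and exposing lightly enough to split bands 1–2 kDa apart.
3. Accept only the band that travels with the reference, because every later calculation depends on this assignment. Co-load sample and reference if the match is uncertain. A blot lacking the reference supports only the description "an approximately 30 kDa GSDMD fragment."
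4. At each time, divide that band's actin-normalized intensity by the corresponding uninfected value. Where the uninfected signal is at background, present band/actin. Plot the other band separately as unassigned, since it has not been shown to be inactive.
5. Add an M. smegmatis infection before drawing conclusions about virulence, as this nonpathogenic species can also elicit both bands.
6. Investigate the LDH rise independently by repeating the assay with GSDMD knocked out or inhibited. Verify similar bacterial uptake, and show that an inhibitor incubated for 48 hours still protects against LPS plus nigericin.

The resulting band curve describes cleavage. Only the last step addresses whether the cells need GSDMD to die.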